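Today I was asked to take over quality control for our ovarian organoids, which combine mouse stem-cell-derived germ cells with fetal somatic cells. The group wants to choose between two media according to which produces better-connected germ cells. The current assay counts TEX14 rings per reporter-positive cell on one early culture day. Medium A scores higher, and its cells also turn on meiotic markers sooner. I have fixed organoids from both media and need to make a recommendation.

The earlier meiotic markers make me wonder whether medium A simply moves development along faster. That matters because TEX14 is added to bridges gradually. In fetal mouse ovaries, it marks around half of them at E12.5 and around 90% two days later. Equally connected cultures at different stages could therefore differ almost twofold in our assay.

What I need most is a count that does not wait for TEX14. RacGAP is present on young bridges, so I will count with that. Demanding both signals might feel more rigorous, but it would discard the very bridges I am worried about.

I will stain RacGAP and TEX14 alongside the germ-cell reporter and a membrane marker. The rings are only about 1 µm across, so I will keep optical sections at most 0.5 µm apart.

On the first pass, TEX14 stays hidden. Every RacGAP ring or edge-on bar between two germ cells goes into B. These cultures are dividing, so I must inspect each candidate in three dimensions for ordinary midbodies and leftover remnants. Germ cells in that same volume give N.

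On the second pass, I will label each bridge's TEX14 as absent, partial or complete, and add the last two categories to get T. I will also check that almost every TEX14-positive bridge has RacGAP, since otherwise my stain needs fixing.

Each organoid then gets B/N for abundance, 2B/N for connections per cell and T/B for maturity. Our old score was B/N multiplied by T/B. I will recommend A for connectivity only if its B/N is higher across independent cultures. If it leads only in T/B, its bridges are just more mature.

The ovary figures are thinly supported and may not apply to organoids, so I will measure T/B in both media. My report will also note that a RacGAP-only ring is not proven to be open or lasting.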